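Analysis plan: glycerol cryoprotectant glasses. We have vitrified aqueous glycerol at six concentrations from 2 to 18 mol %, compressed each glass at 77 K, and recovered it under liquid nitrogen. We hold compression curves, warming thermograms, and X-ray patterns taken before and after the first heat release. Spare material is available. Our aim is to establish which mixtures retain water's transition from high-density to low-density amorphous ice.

The natural first analysis is to match each halo shift and exotherm to pure water's. We will treat such matches as provisional, because a solute-dominated glass can produce both by becoming mobile and shedding its densification. Classification will rest on glass transitions.

1. We will add pure water and a concentrated reference, then pressure-anneal the series to expose each dense glass's transition.
2. We will scan just past the first exotherm without crystallizing, anneal near 128 K for 30 minutes, cool, and rescan. These LiCl settings may need adjusting for glycerol.
3. A separate, lower glass transition in the first scan will support polyamorphism. One large transition shared by both scans and the concentrated reference will indicate relaxation. A large rescan step alone will decide nothing.
4. Diffraction every 2 K must agree, showing a jump with coexisting halos for polyamorphism or smooth drift for relaxation. Overlapping halos can mimic drift.

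Relaxed products will not be called low-density amorphous ice. The boundary may lie around 10–15 mol %, but laboratories' findings are mixed, so we will check where our own series loses the lower transition.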